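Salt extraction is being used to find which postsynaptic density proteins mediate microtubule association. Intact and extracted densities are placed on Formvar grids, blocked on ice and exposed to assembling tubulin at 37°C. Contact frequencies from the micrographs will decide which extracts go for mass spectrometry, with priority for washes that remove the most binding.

Ordinarily one ranks washes by lost contacts, but that assumes contacts mean binding. Cold-blocked film can trap microtubules when warmed. Trapped microtubules touch even inactive densities, so a wash that removes binding may look ineffective. Ranking therefore requires suppressing adhesion at the temperature where it happens, and buffer alone coats nothing. Before adding tubulin, reblock at 37°C for 15 minutes using 10% goat serum and 1:100 protease inhibitors, then rinse. Evidence is limited, so confirm that grids lacking densities stay almost microtubule-free before remeasuring and choosing extracts.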